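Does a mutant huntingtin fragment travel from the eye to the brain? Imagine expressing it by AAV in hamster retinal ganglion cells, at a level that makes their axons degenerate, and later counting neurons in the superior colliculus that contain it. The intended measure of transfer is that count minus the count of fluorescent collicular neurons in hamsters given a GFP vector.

Labeled cells can arise from specific transfer, ordinary background, or a route opened by degeneration. GFP alone measures only background, whatever its dose, so subtraction leaves the other two confounded. The degeneration route is established for AAV-delivered tau in the mouse lateral perforant pathway, probably through escaping vector, and needs checking here.

Exposing it requires a bystander in the dying axons. Compare GFP plus huntingtin vector against GFP plus harmless vector, matching reporter dose, total particles, capsid, promoter and timing. If collicular neurons contain GFP, do not score the huntingtin-positive cells as specific propagation.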